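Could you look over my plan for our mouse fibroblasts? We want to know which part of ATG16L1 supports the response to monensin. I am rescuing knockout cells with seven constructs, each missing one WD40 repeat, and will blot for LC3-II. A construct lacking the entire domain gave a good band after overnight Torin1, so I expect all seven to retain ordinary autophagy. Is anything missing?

Those seven repeats close into one propeller. Removing one can be worse than removing all, essentially abolishing canonical lipidation and preventing FIP200 binding despite an intact site. Use K490A to separate the pathways instead.

Your overnight band could also conceal hours of delay and poor basal turnover. In stable, expression-matched lines, compare the truncation with full-length and knockout controls at 0, 1, 3, 6, 12 and 24 hours of Torin1, with and without bafilomycin. Measure untreated long-lived protein degradation separately. Laboratories disagree about the truncation, so check these HeLa-based expectations in your fibroblasts.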